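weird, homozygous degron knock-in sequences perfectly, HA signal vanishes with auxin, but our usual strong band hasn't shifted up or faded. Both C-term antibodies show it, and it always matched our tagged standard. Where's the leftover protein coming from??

There probably isn't any leftover protein. Your strong band is most likely something else that both antibodies recognise. A homozygous tag should shift the real protein even without auxin, and this band neither shifts nor degrades, while HA behaves properly. Two C-terminal antibodies can share an immunogen and a cross-reaction. Tags can also slow migration more than their mass predicts, so the real protein may be a fainter band below your tagged standard.

Run parental cells and the knock-in, with and without auxin, and probe for HA and with an antibody to another region. Expose long enough to see a faint parental band that moves up to the HA position and disappears with auxin. Transfected untagged protein, run beside an empty-vector control, shows where to look. A C-terminal tag may also block your current antibodies from seeing the fusion.

Then try two siRNAs against shared exons in parental cells, confirming knockdown by qPCR:

- If the strong band stays, it's almost certainly a cross-reaction. Use HA to follow depletion and revisit earlier results that relied on that band. Your antibodies may still be valid for a fainter band that does fade.
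- If it fades, consider an isoform that bypasses the tag, particularly an alternative start if you tagged the N-terminus. Check by RT-PCR and retag a shared end.
- An untagged gene copy missed by PCR is less likely, since the band hasn't weakened at all. Copy-number ddPCR would reveal it, and you'd need another clone.

If it's still ambiguous, targeted mass spectrometry with and without auxin measures depletion independently of antibodies.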